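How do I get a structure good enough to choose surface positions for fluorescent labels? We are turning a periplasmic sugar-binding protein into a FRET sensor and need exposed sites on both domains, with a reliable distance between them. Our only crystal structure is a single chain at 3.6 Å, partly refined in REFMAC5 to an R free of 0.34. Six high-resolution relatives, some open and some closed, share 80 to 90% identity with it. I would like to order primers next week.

Your distances depend on where the domains and loops end up, so finish the refinement before measuring anything.

Start with MAKE HYDROGEN NO. People often switch riding hydrogens on because they get steric restraints without extra parameters. At worse than 3 Å, though, REFMAC5 usually gives a higher R free with them, by roughly half a point. The reason is unknown and the evidence comes from an older release, so compare otherwise identical jobs if you want them to ease clashes. Also resist fixing a small X-ray weight, since the automatic setting is usually better.

Then work through the following.

1. Keep the relatives that cover at least 75% of your chain. All pass the 75% identity threshold, though those above 85% are preferable. Sort them by global plus local r.m.s.d. from your model.
2. Make restraints in ProSMART and refine for 40 cycles with EXTERNAL WEIGHT SCALE 10, EXTERNAL WEIGHT GMWT 0.02 and EXTERNAL DMAX 4.2. Do not turn on jelly-body yet.
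3. Feed the result into a new 20-cycle job with jelly-body sigma 0.01 and no external restraints. If you combine the two stages, the model never gets to settle free of the relative's pull.
4. Do this for the one, two and three most similar relatives, the one, two and three least similar, and all six. A different conformation can rescue a poor start. Add jobs using backbone hydrogen-bond restraints and jelly-body alone.
5. Score each as Q = R free + c × (top MolProbity percentile − its percentile) and take the smallest. Calculate c by dividing the range of R free by the range of percentiles, using zero if they all tie.

A gain of two or three points is realistic, though the winner will look slightly better than it is. Check that the Ramachandran statistics improved, and rebuild where difference density demands it. If nothing moves, retry molecular replacement with open and closed models. Finally, choose sites in clear backbone density and measure between their Cα atoms.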